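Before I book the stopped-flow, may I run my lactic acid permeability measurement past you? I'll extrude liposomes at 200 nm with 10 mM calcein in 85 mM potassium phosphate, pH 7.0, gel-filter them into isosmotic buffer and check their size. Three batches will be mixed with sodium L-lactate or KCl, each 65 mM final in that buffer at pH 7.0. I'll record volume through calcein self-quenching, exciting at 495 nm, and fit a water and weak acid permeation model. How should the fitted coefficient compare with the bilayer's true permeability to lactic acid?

Let me follow what the vesicles will do. Either salt adds about 130 mOsm outside, so water leaves quickly and the calcein quenches further. With KCl they stay shrunken. With lactate, the neutral acid, roughly 0.05 mM at pH 7.0, enters and dissociates, and the accumulating lactate draws some water back. That slower, partial recovery carries the permeability information.

Each entering acid also releases a proton, so I wonder whether calcein could respond to pH and mimic a volume change. How far would the pH fall? Entry stops when the neutral acid concentrations match across the membrane. Your phosphate buffers at roughly 50 mM per pH unit, and about 20 mM of acid enters, referred to the starting volume, so the interior should settle near 6.6. Calcein fluorescence is nearly flat over that range, and substantial dimming needs a more acidic lumen. Any slight dimming would also follow the same acid entry as the reswelling, so it would trim the amplitude while barely shifting the time course that sets the coefficient.

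The KCl trace gives you water permeability and the fluorescence response to shrinkage, and water moves much faster than lactate accumulates, so the two phases should separate well. With your measured radius, the phosphate buffering and neutral acid as the permeant in the model, the fitted coefficient should match the bilayer's true lactic acid permeability within ordinary sizing and fitting error.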